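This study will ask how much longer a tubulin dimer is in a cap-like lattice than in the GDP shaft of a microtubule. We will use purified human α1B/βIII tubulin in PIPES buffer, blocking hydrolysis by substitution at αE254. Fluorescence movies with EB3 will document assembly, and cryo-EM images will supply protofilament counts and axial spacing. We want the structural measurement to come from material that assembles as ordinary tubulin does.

The primary material will be a mixture of 20% αE254Q and 80% αE254N, which essentially restores wild-type growth, nucleation and straightness. Although Q is the most conservative substitution, on its own it elongates about 50% too fast, nucleates at nearly triple the normal rate and grows more curved with EB3. Pure N grows slowly and binds EB3 in segments.

1. We will grow microtubules from seeds using 2 µM Q, 8 µM N and 1 mM GTP. The mutants incorporate roughly as supplied, so the input ratio will serve as the approximate lattice composition.

2. We will record movies with 40 nM fluorescent EB3 and report plus-end speed, straightness and decoration alongside those of 10 µM wild type.

3. Structural samples will contain no EB3, because decoration imposes a negative twist and hides differences in dimer rise. For this condition, we will compare seeded growth with EB3-free wild type at 10 µM. We will first try less Q if growth is fast or curved, or more if it is slow, and validate any new ratio on nucleation and protofilament number.

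4. We will prepare undecorated mixed microtubules and wild-type GDP microtubules as similarly as possible, since preparation and the choice of baseline could affect the comparison.

5. We will exclude seeds, sort segments by protofilament number and reconstruct the 13-protofilament class without imposed symmetry. Most of the mixture should fall into this class.

6. We will calculate percentage expansion as 100 × (mixture dimer rise − GDP dimer rise) / GDP dimer rise. We expect about 2%, whereas pure Q would give perhaps half that.

7. Because normal assembly does not establish native cap structure, we will report the value as the expansion of a GTP-cap mimic, stating its composition and the GDP reference.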